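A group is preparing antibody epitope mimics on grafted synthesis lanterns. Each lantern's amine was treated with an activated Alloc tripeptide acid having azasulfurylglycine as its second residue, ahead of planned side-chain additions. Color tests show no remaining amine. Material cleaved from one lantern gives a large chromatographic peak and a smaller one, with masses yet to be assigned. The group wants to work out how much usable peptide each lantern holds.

Begin with what consumes an amine. It can accept the whole tripeptide, or it can accept only the N-terminal residue as the activated fragment breaks apart. Therefore:

Amine consumed = intact chains + shortened chains.

The color test reports this sum, and the second term can dominate. Mass separates the terms. Shortened chains retain Alloc but lack azasulfurylglycine and the residue after it, so:

Shortened mass = unsubstituted target mass − 94 Da − the fragment's C-terminal residue mass.

Assign both peaks this way, and count only intact chains as usable.

Now consider what suppresses the second term. Breakdown occurs when the sulfonyl-bound hydrazide nitrogen bears hydrogen, whereas substituted fragments couple well. Deprotonation is the suspected, unproven explanation. That nitrogen thus needs a substituent during coupling that comes off before alkylation. Fmoc fits, because piperidine removes it without disturbing Alloc.

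It follows that the group should install Fmoc on the tripeptide tert-butyl ester with Fmoc-OSu and sodium carbonate, release the acid with TFA, and couple to fresh lanterns using diisopropylcarbodiimide/HOBt. Capping, Fmoc removal and another mass check then precede alkylation.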